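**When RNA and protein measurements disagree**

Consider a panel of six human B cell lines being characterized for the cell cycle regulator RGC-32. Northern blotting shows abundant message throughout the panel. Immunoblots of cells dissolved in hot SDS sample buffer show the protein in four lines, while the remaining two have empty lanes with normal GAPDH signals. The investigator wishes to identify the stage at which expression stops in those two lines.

Begin by extracting the same cells with and without 300 mM NaCl in the sample buffer. Although 4% SDS is a powerful denaturant, it does not ensure complete recovery, and GAPDH cannot vouch for another protein's extraction. Added salt can make RGC-32 visible in seemingly negative cells and intensify it in positive ones. Expression may therefore be reduced without having stopped at all.

The base buffer consists of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In the salted version, 0.6 mL of 5 M NaCl takes the place of that much water in every 10 mL. KCl is unsuitable because potassium precipitates the detergent.

Harvest cultures in exponential growth, including a known expresser. After two cold PBS washes, divide each into equal pellets and add the respective buffers at roughly 50 µL per million cells. Give all tubes the same sonication and heating, and load equal cell equivalents on a single gel. Because salt may distort lanes, integrate each whole band at an unsaturated exposure and divide by the GAPDH signal.

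A reproducible improvement warrants using salt across the panel. Establish specificity by knockdown, then look for residual losses by varying the salt concentration and re-extracting any insoluble residue. These checks matter because the evidence is qualitative and confined to one protein, with no established mechanism, optimum or typical gain. Where salt makes no difference, retain the base buffer and describe missing bands as undetectable under the tested conditions.

Only then examine regulation. If protein remains scarce for the amount of message, use the better buffer for proteasome inhibition and cycloheximide chases, with short-lived MYC as a control, ending before cells start to die. A stable protein that does not build up on inhibition points toward reduced translation, though neither assay measures synthesis itself.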